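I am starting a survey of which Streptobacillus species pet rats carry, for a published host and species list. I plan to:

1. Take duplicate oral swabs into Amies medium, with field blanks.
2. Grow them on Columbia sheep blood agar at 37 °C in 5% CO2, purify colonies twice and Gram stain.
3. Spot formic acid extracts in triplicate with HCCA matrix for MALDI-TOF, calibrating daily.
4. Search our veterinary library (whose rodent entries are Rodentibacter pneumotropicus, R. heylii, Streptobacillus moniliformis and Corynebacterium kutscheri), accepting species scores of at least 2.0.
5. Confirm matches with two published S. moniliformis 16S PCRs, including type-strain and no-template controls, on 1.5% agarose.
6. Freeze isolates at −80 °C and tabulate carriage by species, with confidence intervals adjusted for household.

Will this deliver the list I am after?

A species list depends on recovering the organisms and then telling them apart, so I will take recovery first. Streptobacillus is fastidious and can be overgrown by oral flora, but blood agar in CO2 is a reasonable way to grow it. Some carriers will be missed, which makes the figures minimum estimates without invalidating the list. Contamination and instrument drift seem adequately covered by the blanks and calibration.

Identification troubles me more. A MALDI-TOF threshold of 2.0 works for familiar clinical bacteria because their close relatives are also in the library, competing for the best match. Your rodent entries include just one Streptobacillus, yet rats can also carry S. notomytis and S. ratti. Either might score above 2.0 as S. moniliformis, or fall below it and be discarded. Those species are associated mainly with black rats, so pet rats may really carry only S. moniliformis, but that is what the survey is meant to discover.

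Would the PCRs catch a wrong name? Assays designed when S. moniliformis was the only recognised species had no need to exclude its relatives, and 16S is very similar across the genus. Both could therefore give bands of the expected size from another species, though laboratories report mixed results on whether relatives pass such PCRs or reach the 2.0 threshold. The type strain shows that amplification works, and the no-template control shows that the reagents are clean, but neither tests specificity. Isolates rejected by the library would never reach this step anyway.

I am fairly confident that the plan risks producing a one-species list whatever the rats carry, so I would make two changes. First, keep every isolate with Streptobacillus-like colonies and pleomorphic or filamentous Gram-negative cells, regardless of its MALDI-TOF score. Second, replace the confirmatory PCRs with sequencing of a more discriminating gene, such as groEL or gyrB, for all those isolates, comparing against type-strain sequences across the genus and leaving divergent ones unassigned. If everything still proves to be S. moniliformis, that finding would then be defensible.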